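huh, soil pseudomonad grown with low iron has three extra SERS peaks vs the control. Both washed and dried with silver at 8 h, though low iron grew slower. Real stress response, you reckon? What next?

It could well be real, but my first bet is growth phase. At 8 h the slower culture is at a different stage and density, and bacterial SERS is usually dominated by released purines, which shift with physiological state. Pigments can do this too, even after washing, because drying appears to release what the cells held at harvest. In some P. aeruginosa strains, pyocyanin can dominate in late exponential phase and then fade, though your isolate may differ. Fewer cells per amount of silver can also change which bands appear. Next most likely is a true iron response, especially pyoverdine if yours is a fluorescent pseudomonad, though washing removes much of the secreted portion. The third candidate is carryover from the medium, particularly if you used a chelator such as bipyridyl, which gives strong SERS.

The quickest checks use what you already have. Bands around 660, 730 or 1330 cm⁻¹ point towards purines. Bands near 1350, 1560 and 1600 cm⁻¹ suggest pyocyanin or a related phenazine, so compare the whole pattern with a standard on your silver, even if the broth is colourless. Look at both supernatants under UV, and check for absorbance near 400 nm, normalised to OD. Yellow-green fluorescence in the low iron one suggests pyoverdine and supports iron limitation, though it doesn't yet assign your peaks, since the broth need not reflect what the cells hold. A CAS assay will pick up other siderophores. Also run silver with each uninoculated medium, the last wash and any chelator alone.

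Then repeat with three independent cultures per condition, harvesting at matched growth stages, say early, mid and late exponential and early stationary. Adjust the washed cells to the same OD, and keep the silver batch, the drying time and the time from washing to drying fixed, since sitting in water starves cells and changes their spectra. Include an iron add-back, roughly 20 to 50 µM ferric chloride, or enough to exceed the chelator's capacity. Acid-washed glassware or fresh plastic keeps stray iron down.

If the peaks also appear in the control at some stage, it's growth phase. If they persist only in low iron and vanish with add-back, try a control slowed another way, such as cooler growth. Their absence there makes a good case for an iron-specific response. To assign them, compare with purified pyoverdine or the suspected phenazine on the same silver, or with a mutant that can't make it.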